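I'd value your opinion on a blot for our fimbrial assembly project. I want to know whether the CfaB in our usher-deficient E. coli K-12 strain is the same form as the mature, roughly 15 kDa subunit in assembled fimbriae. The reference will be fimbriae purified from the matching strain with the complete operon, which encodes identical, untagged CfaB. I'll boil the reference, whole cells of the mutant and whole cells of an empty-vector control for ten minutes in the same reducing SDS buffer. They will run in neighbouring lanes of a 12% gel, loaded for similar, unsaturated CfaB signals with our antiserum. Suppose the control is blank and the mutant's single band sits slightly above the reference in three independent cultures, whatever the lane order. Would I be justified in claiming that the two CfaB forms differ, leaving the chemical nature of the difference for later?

A blank empty-vector lane would make a cross-reacting host protein unlikely, and identical coding sequences remove tags or sequence differences as explanations. Three cultures and changed lane orders would deal with an odd preparation or an uneven gel. Fimbriae are unusually stable, but ten minutes of boiling in reducing SDS should unfold the subunits it releases, and incomplete dissociation would mainly give you much larger species. Matching unsaturated signals also keeps a heavy CfaB band from distorting your reading.

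But what else is in those lanes? The reference contains a little nearly pure protein, while the mutant's CfaB travels with the protein, lipid, lipopolysaccharide and salt of whole cells. Unassembled subunits are often degraded, so you may need a good deal of lysate to match the signal. On an ordinary 12% gel, a 15 kDa protein runs fairly near the front, towards the region where the short lipopolysaccharide of K-12 and detergent-lipid mixtures also migrate. That material can displace a band slightly, and using the same sample buffer does not equalize it.

If that happened, identical CfaB molecules would run at different heights. The shift would recur in every culture and follow the sample into any lane, just as you describe. Your empty-vector lane could not reveal it, because it contains no CfaB to be displaced. A real difference, such as a retained signal peptide, remains possible, although the usher acts after signal cleavage and its loss gives no direct reason to expect one. I can't tell from this blot which explanation is right.

I would hold the claim until you have added one lane. Mix the purified fimbriae with empty-vector cells before boiling, using the same amount of cells as in the mutant lane, and run the two side by side. If the reference rises to the mutant's position, the lysate explains your shift. If the mutant still runs higher, you can say with good confidence that the forms differ in electrophoretic mobility and leave the chemistry for later.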